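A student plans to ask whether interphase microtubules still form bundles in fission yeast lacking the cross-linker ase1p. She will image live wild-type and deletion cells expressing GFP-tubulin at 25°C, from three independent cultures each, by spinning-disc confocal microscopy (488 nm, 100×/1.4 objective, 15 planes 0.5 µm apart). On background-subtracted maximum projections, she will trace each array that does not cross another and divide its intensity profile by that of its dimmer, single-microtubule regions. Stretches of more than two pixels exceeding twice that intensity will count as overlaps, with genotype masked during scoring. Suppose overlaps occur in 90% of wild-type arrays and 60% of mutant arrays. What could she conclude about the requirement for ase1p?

GFP-tubulin labels microtubules roughly uniformly, so fluorescence rises with the number lying together. Dividing by a single-microtubule region of the same array corrects for differences in expression between cells, and a sustained stretch above twice that level marks an overlap. The cutoff will miss some simple pairs, but it does so in both genotypes.

Light microscopy cannot resolve microtubules closer than roughly 200 nm, so could the mutant's overlaps be chance encounters? A few might be. However, crossing arrays are excluded, and an interphase cell has only a handful of arrays in a width of roughly 3.5 µm. Accidental alignment is unlikely to account for overlaps in 60% of them.

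She could conclude that ase1p is not essential for interphase microtubules to form bundles, as judged by overlap. The fall from 90% to 60%, if consistent across the three cultures, indicates that it helps to form or maintain them. Other factors can evidently keep microtubules together, although the remaining bundles need not have normal polarity, spacing or stability.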